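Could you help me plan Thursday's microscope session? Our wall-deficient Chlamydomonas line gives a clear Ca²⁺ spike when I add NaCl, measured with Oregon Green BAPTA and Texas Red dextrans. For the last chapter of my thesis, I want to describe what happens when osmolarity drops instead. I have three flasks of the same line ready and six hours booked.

Get a walled wild type for Thursday. Your line's salt response does not predict sensitivity to dilution: wall mutants can excel with NaCl yet remain flat under a downshock that excites most walled cells. This pattern rests on few strains, so run yours in parallel, finishing with 120 mM NaCl to verify its dye.

Shock both by quickly replacing the buffer with 50 µM CaCl₂ in deionized water. Mild dilution is unlikely to work. Because the transients are small, count anything holding the green/red ratio over 3% above baseline for two successive frames, and check unstimulated recordings for false calls.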